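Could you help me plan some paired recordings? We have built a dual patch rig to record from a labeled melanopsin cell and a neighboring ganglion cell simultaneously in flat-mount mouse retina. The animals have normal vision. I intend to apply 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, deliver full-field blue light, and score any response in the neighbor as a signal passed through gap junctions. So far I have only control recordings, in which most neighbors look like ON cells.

Your scoring rule could count cone signals as coupling. At 40 μM, DNQX can leave the OFF pathway partly functional, probably through GluK1 kainate receptors on OFF bipolar cells. Light then removes residual excitation, so a neighbor may hyperpolarize for the whole step and burst afterward without any coupling. The essential change is to add the GluK1 antagonist ACET.

1. Record in four stages: control medium, L-AP4, added D-AP5 and DNQX, and finally added ACET at 1 μM. Include apparent ON cells, because L-AP4 can uncover OFF input and reverse their responses.
2. At every stage, present steps of about 15 seconds from roughly 11 to 13.5 log photons/cm²/s.
3. Subtract baseline voltage from voltage in the last five seconds, following the lower envelope to limit distortion by spikes. Examine the period after offset separately. Losing the transients does not prove blockade.
4. Hold some pairs in the three-drug mixture for the same total time. This separates ACET's action from slow penetration of the earlier drugs.
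5. Score hyperpolarization as probable OFF leakage if it changes little with intensity and largely vanishes in ACET. Only at that stage should you expect a nearly flat trace from a neighbor without melanopsin drive.
6. Score depolarization as probably melanopsin-driven if it builds slowly, needs roughly 12 log photons/cm²/s, grows with intensity, fades over many seconds and survives ACET.
7. Use melanopsin staining and tracer coupling to help distinguish intrinsic responses from relayed ones.

The evidence for leakage is narrow, the receptor location is inferred, and findings across labs are mixed. Neighbors without OFF input may show none, and its size in other cell types or with more DNQX needs measuring. Population spike recordings can look silent despite a residual hyperpolarization, so use the voltage comparison between your last two stages to establish what happens on your rig.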